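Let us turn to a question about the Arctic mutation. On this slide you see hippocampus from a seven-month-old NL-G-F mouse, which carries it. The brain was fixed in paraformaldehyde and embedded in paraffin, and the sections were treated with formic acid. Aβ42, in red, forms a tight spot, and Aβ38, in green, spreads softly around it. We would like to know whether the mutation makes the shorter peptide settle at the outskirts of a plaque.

Notice that the soft green signal comes from paraformaldehyde-fixed tissue exposed to formic acid. Human plaques withstand that, but in these mice it can smear Aβ38 while Aβ42 looks fine. For morphology, use Davidson's fluid, which gives solid plaques. You mix two parts 37% formaldehyde, three of 95% ethanol, one of glacial acetic acid and three of water. After saline perfusion, immerse one hemisphere for a day and put its partner in paraformaldehyde. Retrieve, stain and photograph them alike. The evidence is qualitative, so look for yourselves. If the halo depends on fixative, you cannot blame the mutation.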